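A hasty reader, seeing bacteria survive treatment inside a catheter piece implanted under a mouse's skin, would call the antibiotic inactive. Yet the same drug may work when the tubing is split lengthwise. Tissue and immune cells plug intact tubes, and probably keep the drug from the biofilm.

A similar misreading awaits the biochemist whose reagent only partly blocks a membrane transporter. The modified protein seems to retain activity, but the reactive site faces inward, and too little reagent has arrived. Sufficient detergent completes the inhibition. Both experiments understate an effect when something stands between agent and target.

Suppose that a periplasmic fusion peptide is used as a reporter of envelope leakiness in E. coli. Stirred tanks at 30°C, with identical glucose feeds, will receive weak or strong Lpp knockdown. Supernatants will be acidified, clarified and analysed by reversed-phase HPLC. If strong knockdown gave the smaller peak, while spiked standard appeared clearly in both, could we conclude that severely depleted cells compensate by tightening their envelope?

The treatment under study could change how accessible the reporter is, as well as how much leaves the cell. The less accessible group would then read falsely low. Here acid is the agent, and outer membrane vesicles, shed after strong depletion, are the probable counterpart of the plugged tube. HPLC remains usable with weak knockdown but can miss nearly everything with strong knockdown. The ranking could therefore be reversed, and the supposed compensation imaginary.

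The conclusion must wait for a measurement that includes enclosed peptide, which the free spike cannot test. As with the transporter, detergent provides access, though here no activity needs preserving. Heat whole supernatant from both tanks in SDS sample buffer, and run dilutions on a Tricine gel with purified standards. Compare release using the intact bands, and use HPLC only at knockdown strengths where it matches the gel on actual reactor samples.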